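Seeing little bacterial film on a coverslip, a hasty observer would conclude that too few cells had been added. With the oral species Porphyromonas gingivalis, the reverse can be true. Limited evidence indicates that dense starting cultures leave less attached growth than dilute ones, for unknown reasons.

In general, when a response rises and then falls, a poor result doesn't tell you which side of the peak you are on.

Exercise.

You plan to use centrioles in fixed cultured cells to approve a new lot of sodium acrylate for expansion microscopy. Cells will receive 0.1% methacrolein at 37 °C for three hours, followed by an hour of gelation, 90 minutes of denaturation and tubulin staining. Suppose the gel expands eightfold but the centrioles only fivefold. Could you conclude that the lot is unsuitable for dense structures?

Solution. The test relies on a single generous setting of a preparatory step, and so assumes that extra treatment is harmless. That fails wherever a step has an optimum. Anchoring time corresponds to the starting density, and centriole expansion to the attached film, although no common mechanism is implied. Long anchoring alone gives about fivefold centrioles in an eightfold gel, probably through overfixation. You could therefore discard good acrylate, or decide that the proteins need still more anchoring.

The lot cannot be judged until the timing is corrected. Under these conditions methacrolein works best for 7–10 minutes, with rings about 15% smaller after 20 minutes and a third smaller after three hours. Repeat within that window, and wash promptly in PBS, three times for five minutes. Divide the mean diameter of about 20 end-on rings by their known native diameter. If this still falls short of the gel factor, compare 3, 7, 10 and 20 minutes, and then adjust denaturation.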